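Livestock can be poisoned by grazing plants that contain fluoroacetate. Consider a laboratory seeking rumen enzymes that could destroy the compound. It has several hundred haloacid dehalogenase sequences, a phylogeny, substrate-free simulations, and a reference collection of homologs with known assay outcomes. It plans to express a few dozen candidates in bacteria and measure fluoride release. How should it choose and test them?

Defluorinators cannot be picked out by clade or by halide-pocket size in substrate-free simulations. In at least one pair of homologs, activity also depends on residues outside the active site, including the C-terminus. Such residues may matter in rumen enzymes too.

1. Align the confirmed positives and negatives over their entire length, retaining both termini.

2. Set aside whole sequence clusters, keeping every mutant with its parent.

3. Train a 1,000-tree random forest on the remainder, using stratified 80/20 splits and tuning by 10-fold cross-validation repeated three times.

4. On the reserved clusters, compare the forest with ranking by nearest assayed homolog.

5. Choose about a dozen diverse high and low scorers, plus positive and negative controls. Tentatively, favour probabilities above about 0.8 and include only a few at or below 0.5.

6. Wash expressing cells twice with 2 mL of 20 mM HEPES at pH 8, because phosphate above 100 µM interferes with detection. Resuspend in 1 mL and incubate with 1 mM fluoroacetate for 24 hours at 37 °C.

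7. Mix 200 µL of supernatant with 40 µL of fresh reagent containing 7.8 M HCl, 400 µM xylenol orange and 250 µM zirconium. Read within 15 minutes against standards prepared in negative-control supernatant. An A480/A540 ratio above 1.8 means over 100 µM fluoride, and one below 1.2 means under 10 µM.

8. In parallel, measure chloride release from 30 mM chloroacetate to tell inactive proteins from working dehalogenases without detectable defluorination.

9. Confirm hits with purified protein and ion chromatography. Any other target, such as trifluoroacetate, needs its own assay.

Let the forest choose the remaining candidates if it beats nearest-homolog ranking and enriches for hits. If only the simpler ranking performs well, use that. When reference labels are few or both rankings fail, select the most diverse rumen sequences.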